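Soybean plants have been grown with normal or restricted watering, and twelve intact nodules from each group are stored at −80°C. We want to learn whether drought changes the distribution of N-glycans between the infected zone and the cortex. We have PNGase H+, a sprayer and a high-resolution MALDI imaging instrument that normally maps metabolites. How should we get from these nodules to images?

A pixel shows a glycan only if its protein stays put, the enzyme reaches and releases it, and the product ionizes there. Each condition dictates part of the preparation.

Retention comes first. Unfixed cryosections can yield nothing, possibly because proteins wash away or their glycans become inaccessible. Therefore, default to formalin fixation and paraffin embedding, even for nodules frozen at harvest.

1. Fix in 10% formalin for 24 hours and rinse in cold running water for 30 minutes.
2. Dehydrate in 70% and 80% ethanol for an hour each. Use two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, then embed.
3. Mount 7 µm sections from both groups on one indium tin oxide slide.

Wax and crosslinks now obstruct the enzyme, so access must be restored.

4. Heat at 60°C for an hour, dewax in xylene twice for three minutes, and rehydrate through graded ethanol to water.
5. Steam for 30 minutes in citraconic buffer near pH 3.

Release by PNGase H+ is best near pH 2.6, so that acid must remain.

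6. Dry directly in a desiccator, omitting the water exchange.
7. Spray enzyme at about 100 U/mL (25 µL/min, 15 passes) and incubate in a humid chamber at 37°C for two hours.

Finally, the products must be ionized and identified.

8. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Image in positive mode with 50 µm pixels.
9. Match sodium adducts within 3 ppm, excluding sialylated matches, off-tissue signals and plain hexose oligomers.

The explanation for frozen-section failure is untested, and results differ among laboratories, so run a pilot. Look for xylosylated and core-fucosylated glycans, with no signal in cracks. If almost nothing appears, check fixation, retrieval and acidity. Reserve separate nodules for lipids or metabolites, which these solvents extract.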